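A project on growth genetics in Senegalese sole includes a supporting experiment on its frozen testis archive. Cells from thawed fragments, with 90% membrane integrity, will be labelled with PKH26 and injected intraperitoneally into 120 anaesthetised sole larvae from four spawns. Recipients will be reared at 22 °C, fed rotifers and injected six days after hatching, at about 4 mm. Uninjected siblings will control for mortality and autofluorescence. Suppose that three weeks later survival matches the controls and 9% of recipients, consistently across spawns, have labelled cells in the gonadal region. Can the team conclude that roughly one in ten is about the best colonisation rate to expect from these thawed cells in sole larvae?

Your 9% represents at most about 11 positive fish, which gives a 95% interval of roughly 5 to 16%, or wider if fewer survive to scoring. That is imprecise, but adequate for saying that this procedure gives around one in ten. The uninjected siblings deal with autofluorescence and make selective loss of colonised fish unlikely, while agreement across four spawns argues against one poor batch. PKH26 can persist in debris or phagocytes, but that would inflate the rate and would not explain a low one.

Calling it the best achievable rate requires the limit to lie in the cells. Their 90% membrane integrity argues against gross freezing damage, although it says little about how many are undifferentiated spermatogonia, the fraction able to colonise. The dose of those cells could therefore be limiting.

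More importantly, every recipient was injected at the same stage. Transplanted spermatogonia reach the genital ridge by following the cues that guide the host's own primordial germ cells, and that opportunity declines as somatic cells enclose the developing gonad. In other fish, colonisation can change severalfold over a short span of larval development. Sole develop quickly at 22 °C, with metamorphosis beginning in about the second week, so a few days either way could matter considerably. Six days and 4 mm is a plausible choice, but I do not know where the optimum lies in sole, and your design cannot locate it. Four spawns injected at the same age would agree just as well if all four had missed the best window, and normal survival shows only that the injection was tolerated.

So no, treating one in ten as a ceiling carries a real risk of undervaluing the archive. Report it as the frequency of labelled cells in the gonadal region after injection at six days under these conditions. If the attainable rate matters to the project, first compare earlier and later injections with day six, using the same cell pool and dose.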